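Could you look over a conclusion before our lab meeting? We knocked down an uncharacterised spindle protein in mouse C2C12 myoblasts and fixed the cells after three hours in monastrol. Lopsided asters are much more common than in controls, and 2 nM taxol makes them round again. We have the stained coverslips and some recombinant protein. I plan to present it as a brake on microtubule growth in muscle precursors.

For now, say that it is involved in spindle microtubule dynamics. Losing an assembly promoter can also give lopsided asters that taxol corrects, so "brake" could be backwards.

Find the direction independently. Put control and knockdown myoblasts on ice for an hour, add warm medium, and measure prometaphase spindle volume over a time course. Include time zero, since surviving remnants give a head start. Slower recovery after knockdown suggests that the protein supports assembly.

Next, mix 1 µM protein with 1 mM GTP and 2.5–5 µM tubulin at 37 °C, choosing a concentration at which buffer and BSA controls stay unassembled. Follow absorbance at 340 nm and confirm filaments by microscopy. To look for inhibition, raise the tubulin until controls assemble.

Name a role when cells and biochemistry agree, and track mitotic EB3 comets before mentioning plus-end speed. This warning comes from one protein in HeLa cells, and other labs' findings are mixed, so let these tests show whether it applies to myoblasts.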